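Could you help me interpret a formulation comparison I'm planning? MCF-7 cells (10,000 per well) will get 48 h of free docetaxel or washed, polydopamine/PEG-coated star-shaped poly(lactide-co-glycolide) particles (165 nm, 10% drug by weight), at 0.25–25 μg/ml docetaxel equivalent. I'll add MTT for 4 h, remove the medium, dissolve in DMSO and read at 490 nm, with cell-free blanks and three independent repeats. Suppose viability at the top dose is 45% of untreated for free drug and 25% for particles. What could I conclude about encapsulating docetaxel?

The absorbance reports formazan, and hence the number of attached cells multiplied by their reducing activity. A fall from 45% to 25% could therefore reflect more killing, stronger arrest or lower metabolism.

One candidate is the carrier, which reaches about 250 μg/ml at the top dose, including its drug. If encapsulation added nothing and the effects were independent, empty particles would have to lower the signal to about 55% of untreated, since 25/45 is 0.56. PLGA, PEG and polydopamine are generally well tolerated at this level, PLGA releases little acid in 48 hours, and washing removes most residual dopamine and emulsifier. A small loss is plausible, but one of 45% is unlikely.

Polydopamine also absorbs at 490 nm and can reduce MTT, and particles retained by cells would escape correction by cell-free blanks. Both effects add signal, however, so they would hide some of the particles' advantage and could not create it.

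The free drug deserves a look too. At 25 μg/ml, roughly 30 μM, docetaxel exceeds its solubility in plain water, although serum and cosolvent help. It is also far above the nanomolar levels that arrest mitosis, so 45% probably lies on a plateau of arrested but metabolically active cells. Particles could go below that plateau by delivering a larger intracellular load, but a single dose cannot establish that mechanism or give a potency ratio.

The reasonable conclusion is that encapsulated docetaxel remains active and that, at this dose and time, the formulation suppresses viable MCF-7 signal more than free drug does, most likely through drug delivery. Matched empty particles would confirm that attribution, and a solvent control should accompany the free drug. A potency claim needs the full curves, probably extended to lower doses, while greater killing needs a direct death or clonogenic assay.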